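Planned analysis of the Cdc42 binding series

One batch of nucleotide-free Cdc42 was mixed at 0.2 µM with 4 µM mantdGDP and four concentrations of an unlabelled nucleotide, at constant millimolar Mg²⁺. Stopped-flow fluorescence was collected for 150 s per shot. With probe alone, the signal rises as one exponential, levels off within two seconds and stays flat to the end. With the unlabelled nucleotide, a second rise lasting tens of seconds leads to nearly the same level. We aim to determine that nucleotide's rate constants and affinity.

A late rise in a competition trace reports protein that was initially unavailable to the probe. Usually that protein was occupied by competitor. In some nucleotide-free GTPase preparations, however, part of it seems to convert slowly from a non-binding form. That produces a late rise even without competitor and calls for an extra step in the model.

Here the probe-only signal is complete within two seconds and flat for the rest of the 150 s, using the same batch. The protein therefore contributes no slow phase of its own, and the standard competition analysis applies.

We will numerically integrate two reversible reactions, Cdc42 with probe and Cdc42 with unlabelled nucleotide, treating all protein as available at mixing. Every trace, including the probe-only one, will be fitted with the same rate constants and a signal equal to an offset plus a multiple of bound probe. The probe's off-rate is too slow to determine in this window and will be fixed at an independently measured value. After inspecting the residuals, we will report the unlabelled nucleotide's kon and koff, with their ratio koff/kon as Kd.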